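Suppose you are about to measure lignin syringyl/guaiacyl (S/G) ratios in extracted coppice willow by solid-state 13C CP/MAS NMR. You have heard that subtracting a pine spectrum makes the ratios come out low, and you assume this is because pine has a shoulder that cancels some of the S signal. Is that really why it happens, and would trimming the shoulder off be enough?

In poplar, pine subtraction yields about half the HSQC ratio and flattens differences between samples. The reason is unsettled. The shoulder near 153 ppm may remove real S, or scaling at 148 ppm may count overlapping S as G, which trimming would leave uncorrected. For willow, proceed as follows.

1. Choose a few samples spanning low to high S/G. Findings vary among labs, and willow needs its own check.

2. On one typical spectrum, fit S at 153 ppm and G at 148.5 and 146.5 ppm. Include overlapping neighbors so that their area is not misassigned.

3. Fix positions, widths and shapes, and fit only amplitudes in the others. This keeps overlapping peaks from trading area by shifting or broadening.

4. Divide the S area by the combined G areas. In poplar, this tracks HSQC much better.

5. Process the same spectra by subtraction. If the ratios agree, continue with either method.

6. If they differ, obtain HSQC as an independent comparison. Finish the batch with the closer method, or report only method-specific trends if both are far off.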